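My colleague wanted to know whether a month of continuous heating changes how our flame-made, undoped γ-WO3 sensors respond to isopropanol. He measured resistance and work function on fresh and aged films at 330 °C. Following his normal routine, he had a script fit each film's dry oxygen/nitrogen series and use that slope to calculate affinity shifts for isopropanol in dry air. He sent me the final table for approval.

The table could mistake calibration error for aging. On this oxide, oxygen may trace a non-monotonic curve, possibly through molecular adsorption, yet the script will still return a slope. Evidence is thin, so he should inspect both films' plots. Unless R and φ grow reversibly with oxygen and ln R follows φ linearly, he should withdraw that fit and its affinity values. He should then fit each isopropanol series to ln(R/R_air) = Δφ/(mkT). If these are straight, comparing their m values better tests whether transduction changed, though dipoles may contribute to either slope.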